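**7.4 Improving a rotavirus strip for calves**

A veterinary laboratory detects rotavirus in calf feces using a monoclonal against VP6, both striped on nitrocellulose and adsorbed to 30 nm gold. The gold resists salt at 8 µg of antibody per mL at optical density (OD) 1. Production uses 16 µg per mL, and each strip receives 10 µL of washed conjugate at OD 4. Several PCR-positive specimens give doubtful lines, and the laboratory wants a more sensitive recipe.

A richer recipe may perform worse, because both reagents need the same epitope. The conjugate binds throughout migration, whereas the test line has only brief contact. Virus can apparently arrive already masked and flow past, despite its repeated epitopes and the washing of the conjugate.

Antibody per particle and conjugate per strip must therefore be varied together. Prepare blocked, washed conjugates at 4, 8, 12 and 16 µg per mL, which is 0.5–2 times the stabilizing minimum, and add 20 to bracket the present recipe. Check their spectra for aggregation. Run each at OD 0.5, 1, 2, 4, 6 and 8, always applying 10 µL, against duplicate negative and weakly positive fecal extracts. Nominal antibody per strip is loading × OD × volume, currently 16 × 4 × 0.010 = 0.64 µg.

Select the strongest stable condition with clean negatives, extending the grid if it lies on an edge. Compare detection limits by replicated serial dilution.

Evidence for masking is limited, and laboratories differ. Some strips favor OD 0.5, while others gain until background stops them at OD 4–6, so the direction must be measured.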